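Dear Mira,

The light-sensing protein CarH can hold a highly reduced form of vitamin B12, but even without oxygen it loses that form faster in Tris buffer than in phosphate. Tris possibly reacts with it. Replicates agree nicely while understating how long the protein can preserve it.

Similarly, wall-free cells of Ilyonectria fungi receive DNA in a sugar solution meant to stop them bursting. Customary sorbitol yields almost no transformants where mannitol works, and nobody knows why. The chemistry may be unrelated, but in both cases a supporting ingredient helps decide the result.

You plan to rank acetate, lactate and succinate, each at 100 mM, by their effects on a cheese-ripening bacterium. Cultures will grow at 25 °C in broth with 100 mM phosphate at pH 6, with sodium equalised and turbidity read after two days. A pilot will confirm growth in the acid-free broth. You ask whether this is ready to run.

One abundant ingredient is in every tube, always at the same level. At such concentrations minor effects can become large, and without variation they get credited to the treatment. Phosphate is your Tris or sorbitol, and I suspect it could make the acids look too inhibitory. Unlike the fungal case, though, this calls for changing the amount before shopping for substitutes.

A buffer that is harmless alone can strengthen or reverse an acid's effect, as phosphate does in one gut anaerobe. Your pilot cannot detect that. Ionic strength is a possible cause, and matching sodium doesn't equalise it.

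So drop the sodium top-up and use separate sodium chloride controls matching each acid's ionic strength. Cross every acid, and an acid-free control, with 0, 10, 50 and 100 mM phosphate, using three independent cultures. Divide each blank-corrected turbidity by its own buffer's control and record final pH. Choose the weakest buffer that holds pH within about 0.3 units, and check that neighbouring levels give the same acid effects.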